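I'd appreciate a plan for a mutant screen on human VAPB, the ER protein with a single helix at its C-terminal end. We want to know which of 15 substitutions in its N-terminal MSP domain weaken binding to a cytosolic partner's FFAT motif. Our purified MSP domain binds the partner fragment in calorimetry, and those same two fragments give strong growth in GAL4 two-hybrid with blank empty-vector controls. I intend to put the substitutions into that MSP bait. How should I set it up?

Use the MSP bait you already have. Leaving out a tail anchor is a concern when you do not yet know what an interaction needs, because that region may make the contact or position the partners, and its loss can produce a false negative. Here the purified soluble fragments bind, and the same fragments already work in yeast. The contact you are studying does not need the anchor, so full-length constructs are unnecessary for this screen.

1. Introduce each substitution into the existing bait and sequence the insert.
2. Transform each with the partner prey and, separately, with empty prey vector.
3. Spot tenfold dilutions of three independent transformants on plasmid-selection, histidine-selection and adenine-selection plates. Include the wild-type pair on every plate.
4. Immunoblot the baits, since an unstable mutant can look like a binding mutant.
5. Purify the well-expressed mutants that grow poorly, check their folding, and measure their affinities by calorimetry.

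Use growth as a rough ranking, and report the results as effects on binding between the MSP domain and the motif.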